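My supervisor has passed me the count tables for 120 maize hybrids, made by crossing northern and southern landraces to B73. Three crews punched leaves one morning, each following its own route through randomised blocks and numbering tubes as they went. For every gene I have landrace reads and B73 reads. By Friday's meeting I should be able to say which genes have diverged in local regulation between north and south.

The tube numbers are my starting point, since they give collection order. Dividing by B73 will not erase the morning: the two alleles may respond differently to it, and order can affect more genes than ancestry. How much that varies between fields is poorly known, so I will measure it here.

First I will plot origin against order for each crew. Randomised blocks should have mixed the groups. If they turn out to be consecutive, Friday's message is that the comparison is confounded and needs an alternating collection.

If they are mixed, my model for each gene is log2(landrace/B73) = origin + block + crew + a separate cubic in order for each crew, with precision weights. I will rerun it without order to see which origin effects move, and put the number of order-responsive genes on the same slide as the number differing by origin.

I must not call those trends circadian, because the crews were also moving across the field. Nor will tidy, zero-centred ratios reassure me about timing, since they speak only to the counting.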